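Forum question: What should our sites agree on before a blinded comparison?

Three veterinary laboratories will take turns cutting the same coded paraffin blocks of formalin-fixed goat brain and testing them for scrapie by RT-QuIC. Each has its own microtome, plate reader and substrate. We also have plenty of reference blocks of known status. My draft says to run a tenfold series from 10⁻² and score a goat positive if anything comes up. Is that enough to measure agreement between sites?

Best answer: I would drop that scoring rule. Dewaxed brain generally escapes the inhibition seen with concentrated frozen brain, but its negatives can fire at 10⁻² and 10⁻³. Some laboratories see this and others don't, for reasons that remain unsettled. Your sites could end up disagreeing mostly over false positives. Have each do the following before opening the coded set.

1. Use two new blades per block, one to remove the exposed surface and one to collect tissue. That surface may carry prions from the previous site's microtome.
2. Write every dilution relative to tissue. A 10% homogenate is 10⁻¹, so a further 1:1,000 makes 10⁻⁴.
3. Run strong and weak reference positives from 10⁻² to 10⁻⁸ with dozens of negatives, since a few can miss sporadic reactions. Match the processing, including formic acid, which reduces seeding.
4. Recut reacting negatives with new blades and retest them before choosing settings. Diluting to hide contamination could cost you weak cases.
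5. Pick the one dilution giving the clearest separation. Begin at 10⁻⁴ in PBS with 0.1% SDS and N-2 supplement, adding 2 µL to 98 µL in each of four wells. That starting point comes from one laboratory's human material, so let your goat titration decide.
6. Lock the reader settings. Score each sample as the average of its well maxima, and put the cutoff five standard deviations above the mean negative score.
7. Require a score above the cutoff and at least two rising wells. For a lone well, run four more and assess all eight. Recut suspect samples too, because carry-over can return even in fresh homogenate.
8. Verify the rule on separate known blocks, as the set used for tuning will flatter it.

Expect to miss an occasional weak case. Send goats that react only at 10⁻² or 10⁻³ for immunohistochemistry, and calculate agreement from the fixed-dilution calls.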